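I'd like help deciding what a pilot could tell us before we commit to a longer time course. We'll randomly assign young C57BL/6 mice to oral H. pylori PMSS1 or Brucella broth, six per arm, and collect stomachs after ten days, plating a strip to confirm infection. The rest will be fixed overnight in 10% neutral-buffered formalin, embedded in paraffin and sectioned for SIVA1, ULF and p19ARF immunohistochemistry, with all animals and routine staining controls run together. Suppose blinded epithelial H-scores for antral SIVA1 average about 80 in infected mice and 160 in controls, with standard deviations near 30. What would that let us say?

You could say that antral epithelial SIVA1 staining is substantially lower after ten days of confirmed infection, consistent with reduced protein, and that justifies the longer time course.

With six mice per arm, the 80-point difference has a 95% confidence interval of roughly 40 to 120 points. Fixation and scoring can affect immunohistochemistry, but both arms share the same processing and staining run, and scoring is blinded, so neither is a likely source of a gap approaching three standard deviations. H-scores are semiquantitative, so report the scores themselves without translating them into a halving of protein. The time course can then establish when the fall begins and whether it persists.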